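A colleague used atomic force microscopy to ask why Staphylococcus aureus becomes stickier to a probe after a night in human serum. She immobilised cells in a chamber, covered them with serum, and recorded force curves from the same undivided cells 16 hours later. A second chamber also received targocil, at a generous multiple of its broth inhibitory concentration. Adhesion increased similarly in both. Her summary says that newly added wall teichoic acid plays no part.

Cells in serum can keep accumulating wall teichoic acid without dividing, so their failure to grow reveals nothing about an inhibitor. Targocil, which acts on export, can leave the D-alanylated polymer elevated even at 128 µg/ml. Both chambers may therefore have held teichoic acid-rich cells, and force curves cannot settle that.

She should add separate chambers containing tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml throughout. Both inhibit the first enzyme, TarO, and their agreement matters because tunicamycin can also affect peptidoglycan.

Each condition needs a larger matched culture in the same serum batch, plus an exponential broth reference. After confirming viability, she should extract equal cell numbers, quantify polymer by native electrophoresis with alcian blue, and assay D-alanine enzymatically. Adhesion becomes interpretable once (inhibitor − broth)/(serum − broth) is near zero for both. Otherwise, the dose or drug must change, which is possible because these doses rest on one strain background. Any loss of adhesion also calls for a peptidoglycan measurement before teichoic acid gets the credit.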